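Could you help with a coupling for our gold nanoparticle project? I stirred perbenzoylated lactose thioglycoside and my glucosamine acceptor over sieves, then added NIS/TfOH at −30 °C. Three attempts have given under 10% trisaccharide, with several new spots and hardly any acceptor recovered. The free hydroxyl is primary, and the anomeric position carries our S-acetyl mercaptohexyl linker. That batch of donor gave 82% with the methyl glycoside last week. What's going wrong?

The S-acetyl linker is the most likely culprit. NIS/TfOH can probably attack thioester sulfur as well as your donor, giving disulfides and more oxidized products. That would explain the disappearing acceptor and the extra spots, while the 82% with the methyl glycoside largely clears your donor and technique.

To check, treat 2 mg of acceptor with NIS/TfOH under the same conditions without donor, alongside a sample given TfOH alone. Quench both and compare by TLC and MS. Decomposition only with NIS points to the sulfur, as does loss of the SAc singlet near 2.3 ppm in your old byproducts. If acid alone does it, look for loss or migration of a protecting group.

I would keep both partners and preactivate the donor, so the promoter is spent before the acceptor arrives. Just swapping promoters in the premixed reaction risks the same problem. Try this on a small scale first:

1. Stir the donor alone in dry DCM (0.1 M) over 4 Å sieves for 30 minutes, then cool to −78 °C.
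2. Add AgOTf (3 equivalents) in 1:1 ether/DCM and, five minutes later, p-toluenesulfenyl chloride (1.0 equivalent, no excess).
3. Once TLC shows no donor, usually within ten minutes, slowly add the acceptor (0.9 equivalent) in DCM.
4. Warm to −20 °C over an hour and quench with diisopropylethylamine when the acceptor is gone. Confirm the product mass and SAc singlet.

If the activated donor doesn't survive, switch to the trichloroacetimidate, which needs no oxidant. Hydrolyze the thioglycoside with about 3 equivalents of NBS in 9:1 acetone/water, then treat the purified, dried hemiacetal with trichloroacetonitrile (10 equivalents) and DBU (0.2 equivalents) in DCM at 0 °C. Purify it quickly on silica with 1% triethylamine, then remove all the amine, which would kill your catalyst. Couple 1.3 to 1.5 equivalents with the acceptor in dry DCM over 4 Å sieves, adding 0.1 to 0.2 equivalents of TMSOTf at −20 °C and warming toward 0 °C. If you see orthoester, give it more time and a little more TMSOTf before quenching with triethylamine.

The other fallback is to add the sulfur last. Run your proven coupling on the 6-chlorohexyl acceptor, then displace with potassium thioacetate (3 to 5 equivalents) and a little TBAI in DMF at 50 to 60 °C. This is the better route if you need to remake the acceptor anyway.

The final debenzoylation will also free the thiol, so expect some disulfide. It still binds gold, or you can reduce it with TCEP.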